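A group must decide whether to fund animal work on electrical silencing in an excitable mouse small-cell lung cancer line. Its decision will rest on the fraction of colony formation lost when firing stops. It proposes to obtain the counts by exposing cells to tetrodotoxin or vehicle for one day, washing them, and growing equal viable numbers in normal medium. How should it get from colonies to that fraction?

A colony count equals the viable cells seeded, N, times their probability of surviving and growing under the conditions they experience. Vehicle gives V = N × p(vehicle), and sustained block gives B = N × p(blocked). The fraction lost is therefore 1 − B/V.

Washed cells instead give W = N × p(released). In these cells W can exceed V while B falls below it, so substituting W can flip the estimate's sign.

Obtain B by adding 1 µM tetrodotoxin the day after seeding and maintaining it for 10 days. Base the funding decision on 1 − B/V.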